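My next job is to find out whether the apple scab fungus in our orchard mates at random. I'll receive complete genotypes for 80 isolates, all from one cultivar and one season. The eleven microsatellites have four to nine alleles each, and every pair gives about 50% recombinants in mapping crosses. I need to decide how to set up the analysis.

Missing calls can distort genotype counts, but these profiles will have none.

Any multilocus test will take my eleven columns as separately inherited. If two were tied together physically, their association would persist through sex and be mistaken for its absence. That is the trouble with the *Lecanosticta acicola* panel, where MD1 contains MD11 and MD6 overlaps MD10, and only one of each pair should enter the test.

For that to happen here, some pair would have to stay together through meiosis more often than chance allows. Half the progeny being recombinant means that none does, so shuffling the columns separately is a fair imitation of random mating.

I'll use the standardized index of association, r̄d, with all eleven markers. I'll assign genotypes, clone-correct, and run `ia` with 999 permutations on both datasets, reporting the corrected result as primary.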